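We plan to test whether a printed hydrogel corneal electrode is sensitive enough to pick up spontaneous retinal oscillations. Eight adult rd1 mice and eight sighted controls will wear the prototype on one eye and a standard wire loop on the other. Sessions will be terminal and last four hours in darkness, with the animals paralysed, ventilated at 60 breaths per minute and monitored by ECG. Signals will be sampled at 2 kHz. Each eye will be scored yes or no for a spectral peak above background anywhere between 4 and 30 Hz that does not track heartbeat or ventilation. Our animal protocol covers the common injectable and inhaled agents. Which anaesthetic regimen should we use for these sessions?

Your readout needs the rd1 retina to keep oscillating for four hours in an animal that cannot move to show it is waking. That rhythm is thought to arise among amacrine and bipolar cells coupled by gap junctions, and a corneal electrode will see it only if many cells stay in step.

Isoflurane is attractive under paralysis because it is steady and easily adjusted. At low concentrations the rhythm might survive, but you cannot run a paralysed animal that lightly. As the concentration rises, stronger inhibition and weaker coupling could disrupt synchrony. A shift in frequency would cost you nothing with such a wide scoring window, but lost amplitude could leave both electrodes blank and the prototype untested.

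Ketamine mainly blocks NMDA receptors, which the core oscillator should not need, and with xylazine it generally preserves corneal retinal signals well. Repeated boluses would swing between too deep and too light, which argues for an infusion. Xylazine slows the heart towards the bottom of your band, but the ECG lets you identify that peak and its harmonics. Sampling at 2 kHz is ample, and the sighted controls should expose drug-induced rhythms.

The ventilation rate concerns me more. Sixty breaths per minute is slow for a mouse. With too little tidal volume, carbon dioxide would accumulate, and acidosis could itself weaken coupling. Much faster breathing could overventilate, so the rate should follow the animal's gas exchange.

I would use ketamine and xylazine, inducing with about 100 and 10 mg/kg intraperitoneally, then infusing roughly 40 and 2 mg/kg per hour as starting rates agreed with your vet, with the usual warming. Establish a stable surgical depth on that infusion before paralysis, and afterwards deepen it if heart rate rises spontaneously or with a pinch. Also monitor carbon dioxide and increase ventilation as needed. I am moderately confident that this will preserve the oscillation better than isoflurane, although that is an expectation from mechanism, and the signal could still be too small for either electrode at the cornea.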